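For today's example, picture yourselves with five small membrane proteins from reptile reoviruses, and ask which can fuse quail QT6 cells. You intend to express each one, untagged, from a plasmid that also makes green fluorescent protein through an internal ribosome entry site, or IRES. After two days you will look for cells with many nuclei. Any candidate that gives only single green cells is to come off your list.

Green is translated separately, so it vouches only for uptake and transcription. In human 293T cells, two rotavirus species I NSP1-1 proteins fuse weakly alone at 18 hours, but give green cells without detectable fusion from IRES constructs at about 48. If your reptile proteins behave similarly, you'll cross off working ones.

Accept clear fusion. For every negative, run the IRES plasmid beside the untagged gene alone, with the same backbone and equal DNA. Stain nuclei and F-actin in separate wells at 18 and 48 hours. Include empty vector, a green-only plasmid and a known fusion protein, then adopt whichever format and time reveal fusion.

A student asks, "Can we count on that to catch everything? What if it's still blank?"

No, you can't. It covers format and those two times, and its value for reptile proteins in quail cells isn't established. If your known protein fails too, fix the assay and call nothing negative. If that control works, keep the candidate, try monkey Cos7 cells and check protein expression.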